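Dear colleague,

Things that are held together can stay detectable through a treatment meant to part them. You would expect a detergent gel to pull DNA off lightly fixed p53 protein, since the fixative hardly reacts with DNA. Nevertheless, short labelled DNA stays aboard, and whether it is bonded or caged is unknown. Calling a step harsh doesn't tell you which associations it ends.

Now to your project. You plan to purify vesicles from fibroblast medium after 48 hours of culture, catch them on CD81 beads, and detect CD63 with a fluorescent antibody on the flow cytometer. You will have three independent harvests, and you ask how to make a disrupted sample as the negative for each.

You too are relying on a treatment to separate two partners, and any pairs that stay together will still report. Your two markers are the protein and its DNA, although what joins yours is membrane. If they remain neighbours in the debris, the beads will glow, and you may decide that you were never measuring vesicles.

I would avoid Tween-20. In digital assays of plasma vesicles, 15% can push the signal up about 2.7-fold, probably by producing more pieces with both markers, whereas some 20 minutes of sonication leaves little above background. For your cells and instrument, that is only grounds for suspicion. Sonicate matched aliquots for 0, 5, 10, 20 and 30 minutes, cold and free of detergent, and look for the first time at which the signal bottoms out near the blank. Then confirm with single-protein assays that both antigens have survived.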